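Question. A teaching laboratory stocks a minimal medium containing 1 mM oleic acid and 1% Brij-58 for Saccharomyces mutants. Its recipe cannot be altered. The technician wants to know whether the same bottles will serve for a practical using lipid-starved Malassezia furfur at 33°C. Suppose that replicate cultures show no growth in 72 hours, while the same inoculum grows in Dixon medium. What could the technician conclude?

Model answer. The lipid is supplied in a detergent selected for another species. In such tests, a negative result cannot separate an unusable nutrient from an unsuitable vehicle. Indeed, for unknown reasons, starved M. furfur fails to grow on oleic acid in Brij-58, yet grows efficiently on it in 1% Tergitol NP-40.

That ambiguity misleads only someone who draws a conclusion about the fatty acid itself. The technician is asking about a complete, unalterable medium, of which the detergent is a part. Brij may well be responsible, but the bottles are equally unsuitable whichever ingredient is at fault, and the Dixon culture excludes a dead inoculum.

The result can be taken at face value, with no comparison of carriers. This medium will not serve for the practical.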